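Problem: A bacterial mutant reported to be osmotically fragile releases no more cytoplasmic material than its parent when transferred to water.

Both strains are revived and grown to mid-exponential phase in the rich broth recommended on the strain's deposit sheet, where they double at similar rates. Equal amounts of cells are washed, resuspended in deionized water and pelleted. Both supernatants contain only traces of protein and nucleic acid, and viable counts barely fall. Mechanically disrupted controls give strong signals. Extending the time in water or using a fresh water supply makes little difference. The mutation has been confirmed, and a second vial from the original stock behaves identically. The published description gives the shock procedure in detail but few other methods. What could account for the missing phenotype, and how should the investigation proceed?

The likeliest explanation is that the growth medium masks the phenotype. A deposit sheet recommends conditions for keeping a strain healthy, which need not be those used in the original experiment. In Lactococcus lactis with low c-di-AMP, growth in glucose-M17, heart infusion or added salt can hide fragility that shows in unsalted glucose-yeast extract broth, probably because the medium sets the turgor that cells carry into the shock, even after washing. Other mutants may differ: sucrose or salt can let weakened cells survive and make the drop into water much larger. Alternatively, rich broth may supply a wall precursor or enough magnesium to compensate for the defect.

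Ask the authors for their medium and harvest conditions. Meanwhile, keep the present broth for starters, and grow both strains for several generations in that broth, unsalted glucose-yeast extract broth, each with 0.2 M NaCl or 0.5 M sucrose, and a defined medium. Shock each in water, with an iso-osmotic control, and measure survival and release as a fraction of the disrupted total. Mutant-specific lysis after supplemented growth implicates the size of the downshift, whereas protection by salted growth suggests excess turgor, and lysis only after defined medium suggests nutritional rescue.

The wash is the next suspect, because a dilute wash can let cells shed solutes gently or lyse the fragile ones before the assay. Match it to the growth medium's osmolarity, assay the discarded liquid, and count cells before and after.

If neither explains it, vary growth phase and temperature, then sequence the genome for a suppressor, which both vials could share. Rebuilding the mutation in the parent would test whether it causes fragility at all.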